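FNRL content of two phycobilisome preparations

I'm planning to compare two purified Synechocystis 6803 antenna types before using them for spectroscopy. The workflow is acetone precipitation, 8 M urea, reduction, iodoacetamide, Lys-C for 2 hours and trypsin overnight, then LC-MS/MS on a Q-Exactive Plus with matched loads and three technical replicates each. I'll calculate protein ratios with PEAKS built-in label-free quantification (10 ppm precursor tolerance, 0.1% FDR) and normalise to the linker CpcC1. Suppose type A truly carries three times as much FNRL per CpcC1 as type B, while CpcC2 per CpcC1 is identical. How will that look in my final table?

Your table should show an A:B ratio of about 3 for FNRL, about 1 for CpcC2, and exactly 1 for CpcC1 by definition. On a log2 scale, that is about 1.6 for FNRL and zero for both linkers.

Label-free quantification compares each peptide's signal with that of the same peptide in the other sample, so differences in ionisation efficiency between peptides cancel. Dividing each protein's A:B ratio by the CpcC1 ratio then removes any common factor from loading or recovery. This also handles the fact that equal protein loads of different antenna types may contain different numbers of rods. For example, raw ratios of 1.5 for FNRL and 0.5 for both linkers would become 3 and 1.

You might wonder whether automated peak matching and integration could distort the difference. To do so, the software would have to mismatch or misintegrate the peptides carrying most of a protein's signal, consistently and in the same direction. That is mainly a risk for proteins represented by one or two weak peptides in crowded samples. Your preparations are simple mixtures, and FNRL and both linkers are large enough to yield multiple distinct peptides. Matching uses retention time as well as a narrow mass window, the samples receive identical processing, and a threefold difference is comfortably within the instrument's quantitative range. An occasional bad peak should add modest scatter without erasing that difference or creating a comparable one for CpcC2.

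As a rough estimate, allow 10–20% technical variation, so FNRL might read around 2.5–3.5 and CpcC2 around 0.8–1.2. Report the values with their spread across the technical replicates, and state that the type A preparation contains about three times as much FNRL per CpcC1 as type B, with no detectable difference in CpcC2.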